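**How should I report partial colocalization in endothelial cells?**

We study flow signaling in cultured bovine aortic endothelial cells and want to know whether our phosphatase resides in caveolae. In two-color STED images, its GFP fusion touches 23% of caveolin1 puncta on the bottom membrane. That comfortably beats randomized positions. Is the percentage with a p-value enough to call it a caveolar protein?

**Best answer**

No, because a real partner of some caveolae and a protein of clathrin coats can both give around 20%. Caveolae frequently sit against those coats, and at 40–60 nm resolution, signal from a coat's rim spills onto its neighbor. Randomizing breaks up the pairing, so either protein can pass your test. A uniform membrane marker would not catch this either. You need to see clathrin in the same image.

1. Remove cytosolic and vesicular signal by unroofing. With cells in 70 mM KCl, 30 mM HEPES (pH 7.4), 5 mM MgCl2 and 3 mM EGTA, squirt them with 2% paraformaldehyde through a 19-gauge needle. Postfix in 4%.
2. Stain with Atto647N anti-GFP nanobody and rabbit anti-caveolin1 with Alexa594, both depleted at 775 nm. Add mouse anti-clathrin heavy chain with Alexa488, depleted at 592 nm.
3. Calibrate on parallel coverslips, substituting cavin1 as a caveolar reference and dynamin2 as a clathrin-associated one.
4. Count the fraction of caveolae with above-background phosphatase within about 75 nm of their centers. Score the coats and their rims too.
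5. **Recalculate that fraction separately for caveolae near and far from clathrin.** This is the deciding comparison. Begin 100–150 nm from the coat's edge and try other distances, since the split has not been validated.
6. Average about 100 aligned caveolae and compare the phosphatase's radial profile with caveolin1's. Look at single spots as well, since averages dilute subsets.
7. Report it as caveolar if it tracks caveolae, remains on the distant ones, and beats both chance and dynamin2. Overlap confined to clathrin's neighbors is unproven.

Confirm with an antibody to the native phosphatase, and settle doubtful cases by correlating STED with platinum replica electron microscopy. How often clathrin causes false positives is unknown. Also, a negative result on fixed bottom membranes leaves brief, sparse or easily lost binding possible.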